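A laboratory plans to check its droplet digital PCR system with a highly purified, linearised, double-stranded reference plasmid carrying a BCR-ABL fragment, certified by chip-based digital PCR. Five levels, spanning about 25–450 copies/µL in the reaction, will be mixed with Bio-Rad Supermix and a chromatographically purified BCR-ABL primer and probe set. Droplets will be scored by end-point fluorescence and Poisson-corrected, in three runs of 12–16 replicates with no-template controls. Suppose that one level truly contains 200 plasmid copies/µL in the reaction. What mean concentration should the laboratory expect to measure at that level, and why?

Digital PCR counts droplets containing at least one amplifiable target. With droplets of roughly 0.85 nL, 200 copies/µL gives about 0.17 copies per droplet and 16% positive droplets, comfortably within the range where Poisson correction works well.

The assay could miss some plasmid molecules, but a 10% shortfall would require one in ten to fail completely. Merely inefficient amplification usually still crosses the end-point threshold. The template is pure and of uniform sequence, linearisation removes the poor accessibility of supercoiled DNA, and the oligonucleotides are purified. Assay-dependent losses should therefore be a few percent at most.

Separated strands could enter different droplets and be counted twice, but double-stranded material stays paired unless it is denatured before partitioning. Droplet volume matters more, since any mismatch between the actual and assumed volume scales the result proportionally. That error is roughly a few percent to 10%, and replication does not remove it.

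The laboratory should expect a mean close to 200 copies/µL, within roughly 10%, because each duplex molecule is detected once and the Poisson correction accounts for shared droplets. A small, consistent offset across all five levels would point first to the assumed droplet volume.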